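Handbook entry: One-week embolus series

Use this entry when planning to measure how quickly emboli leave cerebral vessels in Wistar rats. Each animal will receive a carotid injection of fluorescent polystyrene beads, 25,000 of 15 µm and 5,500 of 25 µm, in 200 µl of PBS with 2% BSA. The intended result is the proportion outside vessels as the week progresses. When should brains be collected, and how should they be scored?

Most people would start with days one, three and seven, and that is right here. Much earlier collection matters for small fluorescent fibrin clots, which can be undetectable in rat brain by the next day. These emboli are polystyrene and remain visible throughout the week.

1. Allocate rats to the three days with some spares, because about one injection in five fails.

2. Temporarily ligate the external carotid and occipital arteries to direct beads towards the brain. Inject the common carotid with a 29 G needle, stop the bleeding and remove the ligatures. Expect barrier opening and hemispheric swelling at this dose.

3. Inject fluorescent tomato lectin intravenously at 1 mg/kg five minutes before perfusion fixation to mark perfused vessels. Stain sections for laminin to outline their walls.

4. Exclude brains with far fewer beads than expected, since they indicate poor delivery.

5. Score beads as inside, leaving or outside. Expect nearly all inside on day one and around half leaving or outside on day seven. Plot the proportions by day as planned.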